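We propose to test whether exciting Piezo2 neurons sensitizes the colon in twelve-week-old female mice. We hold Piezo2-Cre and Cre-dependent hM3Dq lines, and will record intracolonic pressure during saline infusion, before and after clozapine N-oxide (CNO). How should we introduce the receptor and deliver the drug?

Review: One marker would choose your cells, and markers are often shared with populations nobody meant to include. Sorting everything positive for an astrocyte marker, for instance, also collects neuronal and vascular RNA. Crossing your lines would make the whole Piezo2 lineage excitable, probably including lung afferents, and you would lose animals.

In such females, doses that males tolerate cause labored breathing or death, and neither lower doses nor intrathecal injection has offered a usable window. Restrict expression from the outset. Inject retrograde AAV carrying hSyn-DIO-hM3Dq-mCherry into the colonic wall of Piezo2-Cre mice lacking the hM3Dq allele. Wait two months, give 2 mg/kg CNO intraperitoneally while watching breathing, and verify labeling afterwards. Include males as positive controls, because females may show no hypersensitivity.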